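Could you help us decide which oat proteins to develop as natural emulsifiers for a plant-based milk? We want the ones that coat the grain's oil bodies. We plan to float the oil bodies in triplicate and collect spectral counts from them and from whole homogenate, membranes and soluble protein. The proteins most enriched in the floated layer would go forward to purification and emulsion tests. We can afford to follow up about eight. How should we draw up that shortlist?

A shortlist ranked only by enrichment could omit a main coat protein. In the alga Lobosphaera incisa, the major droplet protein is abundant but essentially unenriched, yet its fusion targets droplets in pollen tubes. Oat might behave similarly.

Check that other expected oil body proteins are enriched and plastid and cytosolic markers depleted. Repeat the isolation if nothing separates. If only a coat protein is flat, keep the preparation and base no cutoff on it. Admit the top 10% by length-normalized counts regardless of ratio, favoring enriched or oleosin-like proteins. Image fluorescent fusions against a neutral lipid stain, and take eight confirmed proteins into emulsion tests.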